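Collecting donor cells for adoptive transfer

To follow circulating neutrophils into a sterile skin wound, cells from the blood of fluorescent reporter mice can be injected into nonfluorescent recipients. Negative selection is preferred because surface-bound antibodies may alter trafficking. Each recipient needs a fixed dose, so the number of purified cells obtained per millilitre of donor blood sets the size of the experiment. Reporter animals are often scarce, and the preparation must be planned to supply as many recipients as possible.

Remove platelets from the donors' circulation before collecting their blood. With ethical approval, inject anti-GPIbα intravenously at about 2 µg/g, wait several hours to a day, and use CD41 staining to establish that counts have dropped by over 90%. Handle the animals carefully, as they are prone to bleeding.

The reason is that many mouse neutrophils bear platelets and appear to be discarded with them during purification. Gentle centrifugation cannot separate the two. Mobilization with AMD3100 leaves this loss untouched and changes the very population being tracked.

Each donor may supply twice as many cells or more, but this figure is uncertain and may vary with kit and anticoagulant. Test it against isotype-treated donors by counting neutrophils before and after selection, and proceed if the recovered fraction rises with unchanged purity, viability, CD62L and CD11b. Check homing as well. The number of donors is the total cell dose divided by the product of measured yield and bleed volume.

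If the aim is to track naturally occurring platelet-neutrophil complexes, leave the donors undepleted.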